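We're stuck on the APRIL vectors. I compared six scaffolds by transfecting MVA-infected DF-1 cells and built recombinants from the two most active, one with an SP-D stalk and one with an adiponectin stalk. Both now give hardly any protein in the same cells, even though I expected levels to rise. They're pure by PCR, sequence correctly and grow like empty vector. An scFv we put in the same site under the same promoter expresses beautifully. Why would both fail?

My best bet is the collagen that both stalks contain and your scFv lacks. Collagenous fusions can win a transfection screen yet express poorly from the viral genome, even with the same cassette and cells. The cause is unknown, but may involve expression being confined to viral factories. This can happen with SP-D in vaccinia, and is plausible but unproven for MVA, APRIL or adiponectin.

Start rebuilding now with your best non-collagenous scaffold, Fc-APRIL, or collagen-free SP-D. For the last, keep the N-terminal peptide and coiled coil, which still oligomerise, and put a (GGGS)3 linker before APRIL. Choose by supernatant activity from the recombinants at matched MOI and harvest time, since the screen's ranking can reverse.

Meanwhile, blot lysate, including the insoluble pellet, and medium at about 8 and 24 hours, alongside a repeat transfection and the scFv virus. Load equal cell equivalents and read it this way:

- Protein accumulating in the cells points to folding. Collagen hydroxylation needs ascorbate, which most media lack. Add 50 µg/ml fresh ascorbate, or about 200 µM ascorbate 2-phosphate, from the day before infection. Compare MOIs of 0.5 and 5, and harvest at 24 and 48 hours. Misfolded collagen can also be degraded, so try this even if the lysate is weak.
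- Protein released by a heparin wash was secreted and then captured, since APRIL binds heparan sulphate and multimerisation tightens its grip. Try 10 to 50 µg/ml heparin during production, with a matching bioassay control.
- Equally faint bands from transfection and recombinant suggest that yield was always low. If you ranked by activity alone, you may have picked potent but poorly secreted multimers, so test the new supernatants for activity before discarding them.
- Nothing in either fraction, even with ascorbate, calls for an RNA check. Look for poxvirus early termination signals in the shared sequence and remove them silently, especially if your promoter is mainly early. Transfection largely reports later transcription, so it can hide these.

I'd include ascorbate and heparin wells in that first experiment, since either could rescue the viruses you already have. Run a non-reducing lane too, and confirm activity, because more protein doesn't guarantee proper assembly.

If you only need the protein, plasmid expression in 293 cells with ascorbate avoids viral host shutoff altogether.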